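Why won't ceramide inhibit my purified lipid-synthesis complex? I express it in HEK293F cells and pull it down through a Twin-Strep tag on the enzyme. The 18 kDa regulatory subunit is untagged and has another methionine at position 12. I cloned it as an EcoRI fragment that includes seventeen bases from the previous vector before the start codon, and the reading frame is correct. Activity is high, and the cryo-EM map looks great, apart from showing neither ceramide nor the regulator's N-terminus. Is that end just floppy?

Reclone without those seventeen bases, leaving residue 2 native, and make a Met12-start control alongside it. The remnant may be making a shortened regulator your dominant product, one that assembles but no longer responds to ceramide. Your map cannot tell missing residues from moving ones. Run the old, new and control complexes together on a Tricine gel, looking for one band about 1.2 kDa above the control. Then titrate ceramide against each and against the enzyme alone. The mechanism rests on limited evidence, so check any doublet or matching band by mass spectrometry.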